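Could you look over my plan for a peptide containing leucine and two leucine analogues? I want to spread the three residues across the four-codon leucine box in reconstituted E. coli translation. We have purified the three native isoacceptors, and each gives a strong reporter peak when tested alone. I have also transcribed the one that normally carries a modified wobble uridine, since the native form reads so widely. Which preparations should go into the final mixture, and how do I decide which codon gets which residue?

Most people would use that one transcript and keep the other two tRNAs native for their efficiency. That sets a weak reader against two strong ones. A native tRNA can take a transcript's codon despite a mismatch, probably because its modifications improve interactions with EF-Tu and the ribosome. Testing each alone cannot reveal this.

Transcribe all three so that they compete on similar terms, and leave native leucine tRNAs out of the mixture. Use hyperaccurate S12 ribosomes too, but do not expect them to rescue a hybrid set. They reject third-position G:A pairs (anticodon base first) while admitting C:A, so your native G-ending reader could still invade the A-ending codon.

Then measure the competition.

1. Charge each transcript separately with a different leucine isotopologue.
2. Pool them, derivatize a sample, digest it with nuclease P1, and confirm by mass spectrometry that the charged species are equally abundant.
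3. Translate one reporter per codon with about 5 µM of each tRNA for 30 minutes at 37 °C. Omit free leucine and its synthetase to prevent recharging.
4. Subtract natural isotope overlap between peptides within four daltons. Calculate each tRNA's share as its corrected intensity divided by the total for all competitors.
5. Give each codon to its dominant reader, and check the product mass from a template combining your chosen codons.
6. Recheck fidelity with the analogues, which can shift the balance. Start near 10–15 µM per tRNA, and raise any that loses its codon toward 30 µM.

Hope for the intended reader to take roughly three quarters or more of each codon, and allow for yields with analogues falling to about a quarter of normal. The evidence covers only leucine and valine in vitro and is thin for hybrids, so put any mixture you are tempted to keep through the same assay.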